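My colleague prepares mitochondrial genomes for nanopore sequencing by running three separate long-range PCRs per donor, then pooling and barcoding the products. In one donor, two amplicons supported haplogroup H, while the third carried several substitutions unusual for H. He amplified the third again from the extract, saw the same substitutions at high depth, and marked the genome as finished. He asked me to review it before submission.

Rerunning the unusual amplicon is customary, but it authenticates only that amplicon. The two supporting H could have been pooled from somebody else's tubes, and read depth would never reveal that.

Before signing off, I would return to the donor's extract and amplify all three afresh, assigning each a lineage independently. Should the third hold steady while either of the others changes, the genome needs rebuilding entirely from new data. The substitutions count as private variants only if both sides reproduce and fit one lineage. Two persistent lineages would call for investigating contamination or nuclear copies.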